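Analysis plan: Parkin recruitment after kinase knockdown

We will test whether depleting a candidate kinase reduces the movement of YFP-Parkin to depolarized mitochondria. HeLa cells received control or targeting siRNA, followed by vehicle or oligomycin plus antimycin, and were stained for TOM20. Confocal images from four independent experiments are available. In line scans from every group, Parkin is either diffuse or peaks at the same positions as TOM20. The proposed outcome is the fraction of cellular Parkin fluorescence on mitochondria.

We will use the proposed outcome. Overlap underestimates recruitment when protein accumulates in puncta beside an organelle, but our line scans show coincident peaks wherever Parkin accumulates. A proximity score is therefore unnecessary.

After background subtraction, we will threshold TOM20 by the same rule in all groups and divide the summed Parkin intensity within that mask by the whole-cell total. We will average this Manders fraction by group within each experiment, then compare the drug-induced increase between siRNAs, paired by experiment. A smaller increase after knockdown will be read as reduced recruitment.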